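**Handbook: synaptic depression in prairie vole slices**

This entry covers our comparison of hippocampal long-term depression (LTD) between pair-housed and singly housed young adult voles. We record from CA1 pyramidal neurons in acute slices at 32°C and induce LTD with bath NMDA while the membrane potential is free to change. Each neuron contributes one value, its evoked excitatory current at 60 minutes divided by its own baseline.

1. Perfuse carbogenated ACSF containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate at 3 mL/min. Both ingredients reportedly help cell health.
2. Before patching, prime the NMDA and APV lines and equalize their delays. Antagonist that arrives during induction can block LTD.
3. After the baseline, deliver 20 µM NMDA for three minutes. Strong depolarization and firing are normal.
4. **Switch directly to 100 µM APV for five minutes.** This is the key step. With rinsing alone, some neurons can stay depolarized for good, probably because leftover NMDA acts on receptors freed from magnesium block. Excluding them may distort the housing comparison.
5. Return to ACSF and confirm that resting potential settles near baseline. LTD can still develop, although NMDA receptor responses are masked until APV clears.
6. Record APV-only controls of equal duration for both housing conditions, because responses drift over an hour.
7. Log every failure to repolarize, and check APV arrival if failures recur. These are workable mouse settings with no measured protection rate, so pilot them in voles.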